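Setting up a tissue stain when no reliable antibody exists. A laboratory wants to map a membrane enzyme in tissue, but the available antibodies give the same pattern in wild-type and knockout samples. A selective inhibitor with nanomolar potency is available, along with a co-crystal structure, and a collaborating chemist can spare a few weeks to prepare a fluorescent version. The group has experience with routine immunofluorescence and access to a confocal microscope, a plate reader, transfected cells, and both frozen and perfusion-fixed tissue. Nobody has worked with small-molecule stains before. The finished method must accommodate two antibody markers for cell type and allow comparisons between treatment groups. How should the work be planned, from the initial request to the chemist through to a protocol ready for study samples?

Develop the stain on unfixed frozen sections first, using knockout tissue as the deciding control. Inhibitors need a folded binding site, which fixation can destroy, and reversible probes can wash away during immunostaining.

- Ask the chemist for 1 to 2 mg, above 95% purity, with a short PEG linker at a position exposed to solvent in the structure. Request two versions if possible, using structurally different hydrophilic dyes. Choose for binding before autofluorescence, since even on an exposed linker the dye can change potency a hundredfold. Start with a sulfonated rhodamine such as Alexa488, and don't rely solely on a cyanine such as Alexa647. The best dye may differ for this enzyme, so assign marker colors after testing.
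- Measure potency against the parent in a plate reader assay, aiming for less than a tenfold loss. Include probe-only wells to catch dye interference. Compare transfected and untransfected cells, and time the washout, which determines what handling is possible.
- Titrate on 10 to 20 µm sections at roughly 0.3 to 10 times the probe's Ki, for an hour at room temperature. Use detergent-free buffer with any required cofactors, wash three times for a minute in cold buffer, and image promptly.
- Choose the concentration that best separates wild type from knockout. A 100-fold excess of unlabeled inhibitor should reduce signal to knockout levels. Include a no-probe section for autofluorescence.
- Test perfusion-fixed tissue alongside, without antigen retrieval, and adopt it if specific binding survives, since morphology will be better. Try both conjugates, because one that stains live overexpressing cells can still fail in tissue or after fixation.

Next, add the antibodies. Try probe, ten minutes in 4% paraformaldehyde, then routine immunofluorescence, imaging after each step to locate any losses. Fixation won't necessarily anchor the probe. If it washes out, apply it last to lightly fixed sections, or image it first, immunostain, and register the images. A covalent or photocrosslinking probe is the fallback, but needs more chemistry.

Before using study samples, check bleed-through with single-color controls and repeatability across three days, then lock the timings and microscope settings. Balance groups across batches, subtract signal from adjacent blocked sections, and analyze blind with the animal as the replicate.

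The stain reports available binding sites, so a treatment that occupies the site can look like reduced expression.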